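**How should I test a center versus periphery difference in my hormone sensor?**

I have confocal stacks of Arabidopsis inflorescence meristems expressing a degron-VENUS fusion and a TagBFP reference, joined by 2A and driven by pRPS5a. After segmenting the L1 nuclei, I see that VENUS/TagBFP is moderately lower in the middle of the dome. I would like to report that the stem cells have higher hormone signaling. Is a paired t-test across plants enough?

**Best answer**

That test can establish a dip, but it cannot attribute it to hormone. With pRPS5a, VENUS-2A-TagBFP gives a lower ratio at the meristem center even when it has no degron. The cause is unknown, so measure the size in your own plants.

1. Grow a nondegradable line with the same promoter, fluorophores, linker and localization. A hormone-insensitive degron is the closest match, but such constructs can be silenced, so build a degron-free version too. Check meristem expression in the generation you will image.
2. Image sensor and control identically, using the same cell layer. Align meristems by their centers, ideally with a CLV3 marker, and by their primordia.
3. For each plant, divide central VENUS/TagBFP by peripheral VENUS/TagBFP.
4. Divide the sensor mean of that value by the control mean. Bootstrap plants from both lines for a confidence interval.

Claim higher central signaling only if this quotient is convincingly below one. Also check that hormone treatment lowers the sensor ratio and leaves the control unchanged. Until you have a control, report the dip and leave its meaning open.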